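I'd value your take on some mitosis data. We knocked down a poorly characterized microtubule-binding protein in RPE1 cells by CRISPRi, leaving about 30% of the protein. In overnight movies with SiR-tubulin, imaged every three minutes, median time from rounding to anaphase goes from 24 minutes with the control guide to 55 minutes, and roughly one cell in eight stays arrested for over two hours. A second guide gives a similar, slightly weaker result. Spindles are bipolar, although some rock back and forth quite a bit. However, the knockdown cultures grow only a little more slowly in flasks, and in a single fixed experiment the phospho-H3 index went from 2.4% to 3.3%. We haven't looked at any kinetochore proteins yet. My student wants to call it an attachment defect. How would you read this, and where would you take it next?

I think the knockdown probably has a real but mild effect that your imaging conditions amplify, and it's too early to call it an attachment defect. Mitosis lasting 2.3 times as long should roughly double the mitotic index, yet yours rose about 1.4-fold. That is only one experiment, but SiR-tubulin is a docetaxel derivative and could well sensitise cells depleted of a microtubule-binding protein.

First, film control and both guides with and without the dye, using transmitted light, for about 50 divisions per condition in three experiments. Repeat the phospho-H3 counts alongside. If the delay needs the dye, drop to 25 nM or less, omit any verapamil, or switch to tagged H2B. If it shrinks in both conditions, suspect the fluorescence illumination.

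If the delay persists, check that an Mps1 inhibitor, such as 0.5 µM reversine, abolishes it, then stain for Mad1 with a centromere marker. Persistent Mad1 on aligned chromosomes and fewer kinetochore fibres after ten minutes on ice would support your student. Normal attachments would shift my attention to the rocking, which suggests a problem with astral microtubules or cortical dynein, so measure spindle angle and astral length, and stain for NuMA.

Whichever phenotype survives, rescue it with the cDNA before naming a mechanism.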